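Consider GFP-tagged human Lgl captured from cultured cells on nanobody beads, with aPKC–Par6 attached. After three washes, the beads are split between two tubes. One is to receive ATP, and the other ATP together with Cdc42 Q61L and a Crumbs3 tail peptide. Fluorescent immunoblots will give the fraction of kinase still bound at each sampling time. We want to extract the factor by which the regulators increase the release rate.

Let a fraction e of complexes be empty, releasing at fast rate f with ATP. The remainder must first shed ADP, at slow rate s, which regulators apparently increase. Ignoring any plateau,

F(t) = e·exp(−ft) + (1 − e)exp(−st).

The initial rate is ef + (1 − e)s. Washed beads behave as though e is roughly 0.8, which buries s. Therefore drive e toward zero with 10 µM ADP and 10 mM MgCl2, then compare slopes at 16 °C using 100 µM ATP. Occupancy is inferred, so confirm that loading removes the ATP-only burst.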